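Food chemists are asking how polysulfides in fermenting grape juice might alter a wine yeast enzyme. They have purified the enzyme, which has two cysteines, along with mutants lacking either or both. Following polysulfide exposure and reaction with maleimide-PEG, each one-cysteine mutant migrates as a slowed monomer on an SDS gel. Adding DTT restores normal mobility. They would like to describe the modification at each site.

A band like this is made by two successive reactions, and it records their combined outcome. Polysulfide first either adds sulfur to a cysteine or links it to another cysteine, which in these mutants must belong to a second subunit. Maleimide-PEG then caps free sulfur chains, but the labeling step can also split linked subunits and cap the pieces. Both routes leave PEG attached through a bond that DTT cuts.

It follows that the reversible band equals labeled free chains plus labeled products of broken dimers. The second term can account for the whole band. Sulfur incorporation is supported either way, but separating the terms requires seeing the protein between the two reactions.

To do so, set up all four proteins at 20 µM and pH 8. Give each 0.5 mM polysulfide, alongside a reduced reference with 1 mM DTT and an oxidized reference with 5 mM CuCl₂, for 15 minutes at 30 °C. Hold back a third of every tube without label. Treat the rest with 1–5 mM maleimide-PEG, then reduce half of that with excess DTT. Load the three portions in adjacent lanes of a non-reducing SDS gel, without boiling.

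With dimer intensity D and monomer intensity M in the held-back lane, the crosslinked share is D/(D + M). If it is near zero, the dimer term vanishes, and the mutant's reversible shift points to a persulfide or longer chain. If it is large and labeling removes the dimer, a fragile sulfur bridge is likely. A dimer that withstands labeling but not DTT behaves as a disulfide, so a well-behaved oxidized reference proves nothing about fragile bridges.

Calculate this share for each protein, because a cysteine deprived of its usual partner may find one on another subunit. A wild-type monomer that refuses label may be bridged internally.

Finally, measure intact masses before and after iodoacetamide. Expect 32 Da per added sulfur and 57 Da per alkylation, hence 89 Da for a captured persulfide. Extra sulfur without alkylation indicates a polysulfide bridge. Examine dimer masses too, as MALDI may show monomers for material that is dimeric on gels.

The bridge chemistry is an inference from qualitative work on one repressor. The adjacent lanes will show whether this enzyme behaves likewise.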